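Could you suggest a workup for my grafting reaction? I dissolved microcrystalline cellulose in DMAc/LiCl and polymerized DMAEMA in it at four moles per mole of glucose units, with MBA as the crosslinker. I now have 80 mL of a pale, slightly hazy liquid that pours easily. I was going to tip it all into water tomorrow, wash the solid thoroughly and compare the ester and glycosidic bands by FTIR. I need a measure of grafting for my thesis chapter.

Dilute, centrifuge and filter the liquid before any water touches it. Your haze may be crosslinked PDMAEMA microgel. Once cellulose solidifies around it, no amount of washing will dissolve it away, and your band ratio could be an order of magnitude too high. For now, the particles are suspended and, at about 30 µm, easy to sediment.

1. Examine a drop by dark-field microscopy, and set aside 10 mL as an unseparated reference.
2. Mix another 10 mL with 40 mL of DMAc/LiCl containing about 6.6 wt% LiCl. Use dry glassware, because the cellulose must remain in solution.
3. Centrifuge for 10 minutes at about 1,450 × g, then pour off the supernatant and save the pellet.
4. Run the supernatant through a sintered funnel with 10–16 µm pores. If you still see particles, add more solvent and centrifuge for longer.
5. Pour the clear filtrate into about 500 mL of deionized water. Precipitate the reference in its own beaker.
6. Soak both solids and the pellet separately for about five days, replacing the water every two days, and dry them under vacuum until their masses are steady.
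7. Record all three spectra. For the two cellulose samples, calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹).

In your chapter, give the filtrate product's R as a relative grafting index and state the pellet mass beside it. The reference shows how far your original workup would have misled you, which no borrowed correction factor can do.

Expect the pellet to absorb at 1724, 2769 and 2824 cm⁻¹. If it also shows 897 cm⁻¹, cellulose has precipitated or crosslinked, and the filtrate may be unrepresentative.

Even after separation, ester absorption does not establish covalent attachment. A sensible, though unvalidated, control is to polymerize DMAEMA and MBA alone, blend them with cellulose solution and repeat this workup. Calibrate against known blends before stating mass percentages.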